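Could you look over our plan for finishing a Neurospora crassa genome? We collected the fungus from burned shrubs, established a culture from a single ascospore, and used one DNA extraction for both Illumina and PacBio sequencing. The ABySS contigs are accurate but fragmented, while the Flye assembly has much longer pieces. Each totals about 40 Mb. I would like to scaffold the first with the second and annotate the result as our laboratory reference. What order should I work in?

Your plan is sound. The time to worry about one assembly guiding another is when the guide contains several allelic versions of each region, as a Supernova megabubbles export of pooled diploids does. Those versions can enter the scaffolds as separate loci, however clean the contigs are. Your culture came from one N. crassa ascospore, so it is haploid, and both libraries sample that same genome. With no second haplotype to carry over, you can follow the ordinary workflow.

1. Screen both assemblies for adapters and contaminants, and set the mitochondrial sequence aside. Polish the Flye assembly if your PacBio reads are the older, noisier kind.

2. Record total length, N50 and BUSCO scores for each input, using the same fungal lineage set throughout. These give you a baseline for judging the product.

3. Run SSPACE-LongRead with the ABySS contigs as the draft and the Flye sequences as the guide.

4. Map the PacBio reads back and inspect the joins. Give this step the most attention, because repeats can link unrelated regions. Break joins that lack spanning reads or where many alignments end abruptly.

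5. Fill gaps where the long reads allow it, then polish with the Illumina reads.

6. Repeat the baseline measurements. Contiguity should improve on the ABySS draft, completeness should hold, and length should stay near 40 Mb. If the polished Flye assembly alone is better, use it.

7. Align the scaffolds to the published N. crassa reference, and check any apparent rearrangement against your raw reads before accepting it.

8. Mask repeats, predict genes with transcript or protein evidence, and assess the predicted proteins with BUSCO, keeping one isoform per locus.

You do not need to select a pseudo-haplotype or purge haplotigs. Purging this genome would offer no benefit and could discard real repeated sequence.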